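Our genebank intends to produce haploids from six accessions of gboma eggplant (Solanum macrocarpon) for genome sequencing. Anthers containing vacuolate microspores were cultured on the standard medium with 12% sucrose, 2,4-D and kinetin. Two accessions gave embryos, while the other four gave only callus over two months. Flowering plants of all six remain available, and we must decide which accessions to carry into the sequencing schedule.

Most people would plate more anthers from the four failures, then discard them. Yet the medium can decide between callus and embryos, so we will vary that first. Each of the four will supply three replicates of 15 anthers to standard medium and three to 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. We will look for direct embryos at one month and decide at two, scoring callus separately. This recipe has only narrow support, in common eggplant, hence the comparison. The two productive accessions will keep their present medium.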